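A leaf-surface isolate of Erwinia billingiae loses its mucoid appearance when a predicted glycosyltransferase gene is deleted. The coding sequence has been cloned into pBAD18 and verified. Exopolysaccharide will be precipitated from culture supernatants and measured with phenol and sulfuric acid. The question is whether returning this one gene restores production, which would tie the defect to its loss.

Score the uninduced culture as a primary test, and induce the same construct in the wild type. Both choices follow from how the measurement arises.

Polymer yield depends on enzyme level, which reflects leakage plus induced expression. Zero arabinose therefore does not mean zero enzyme, and leakage may suffice. Yield also need not keep rising with enzyme, because an excess can suppress it to mutant levels. A low reading at the customary 0.2% thus has two explanations: the wrong gene, or too much of the right one.

1. To separate them, you need cells that already make polymer. Prepare wild type and mutant, each with empty vector or the gene.
2. To preserve basal expression, grow starters without arabinose and omit glucose, which represses the promoter, from the assay medium.
3. Since the useful dose is unknown, split all four strains between zero and 0.2% arabinose. Preferably add 0.0002%, 0.002% and 0.02%, remembering that low doses can induce cells unevenly.
4. Overexpression can delay growth by hours, which normalization cannot correct. Record growth curves, harvest at matching phases, and then divide polymer by cell density.
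5. Call the empty-vector wild type W, the empty-vector mutant M, and the mutant with the gene C. The deficit is W − M and the recovery is C − M, so percent rescue is 100 × (C − M)/(W − M), calculated separately at every dose.

Reproducible rescue at zero establishes complementation. Choose the lowest dose giving nearly wild-type yield and normal growth. Wherever the construct reduces wild-type yield or growth relative to empty vector, failed rescue is uninformative. If rescue is partial and the wild type is unharmed, raise the dose. If nothing works, try a single copy under the native promoter before rejecting the gene.

Check a second phenotype, such as lipopolysaccharide banding, allowing that it may need another dose. The evidence for suppression is narrow and its mechanism unknown. Other genes may require induction, so always run both conditions.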